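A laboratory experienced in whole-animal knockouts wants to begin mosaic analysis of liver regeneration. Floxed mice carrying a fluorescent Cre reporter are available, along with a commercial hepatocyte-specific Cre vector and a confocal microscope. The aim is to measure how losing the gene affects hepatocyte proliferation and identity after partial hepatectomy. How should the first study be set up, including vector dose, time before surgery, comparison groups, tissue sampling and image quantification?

Assuming the vector is AAV8-TBG-Cre, aim to delete in 10 to 30% of hepatocytes, so mutant cells regenerate among normal neighbors.

- Pilot 3e9, 1e10 and 3e10 genome copies per mouse intravenously at eight to ten weeks old, titrating each sex separately. Confirm loss in reporter-positive cells and retention in negative ones by staining or sorted-cell PCR, because reporters often recombine more readily than targets.
- Wait two weeks, longer for a stable protein, then perform two-thirds hepatectomy at a consistent morning hour.
- Compare flox/flox and wild-type reporter littermates given identical vector, starting with five or six per genotype and time point. Keep the resected lobes as each animal's baseline.
- Collect at 40 to 48 hours, 72 hours and seven days, giving EdU at 25 to 50 mg/kg two hours beforehand. Fix slices from the same lobe in 4% paraformaldehyde and cryosection.
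- Stain for EdU and HNF4α, with glutamine synthetase for zonation and SOX9 and CK19 for biliary identity.

Score at least 500 labeled and 500 unlabeled hepatocytes per mouse, blinded and matched by zone, since transduction favors pericentral cells. Compare the labeled-to-unlabeled proliferation ratio between genotypes, using mice as replicates.

For clone sizes, reduce labeling to about 1%. For whole-liver recovery, use 1e11 to 2e11 genome copies.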